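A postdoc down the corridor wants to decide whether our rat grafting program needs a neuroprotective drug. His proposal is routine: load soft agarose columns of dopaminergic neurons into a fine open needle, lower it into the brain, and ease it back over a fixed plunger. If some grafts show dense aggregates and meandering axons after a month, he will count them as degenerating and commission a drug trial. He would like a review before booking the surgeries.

The proposal risks launching a drug trial to treat a surgical artifact. Open-needle placement in rat brain occasionally gives agarose-encased grafts exactly this appearance, even with an easy release. Although the histology behind that is limited and qualitative, it shows the damage immediately after implantation and in uncut grafts. Those features at one month therefore cannot establish degeneration.

The most useful revision is to shield the tip. Grafts delivered under a sheath retain clear cell body and axon regions with no evident compaction, on similarly slight evidence lacking a concurrent control.

He should close a 2 cm length of Isoplast 2510 tubing (559 µm inside, for a needle 534 µm outside) at one end with a bag sealer, cut the seal back to 0.5 mm, and make three lengthwise slits in it. The loaded needle travels through the opened dura inside this sheath. At the target, he should secure the needle, break the seal by raising the sheath with forceps, and remove both while the plunger stays put.

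I recommend booking the surgeries with sheathed delivery and basing the drug decision on those animals.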